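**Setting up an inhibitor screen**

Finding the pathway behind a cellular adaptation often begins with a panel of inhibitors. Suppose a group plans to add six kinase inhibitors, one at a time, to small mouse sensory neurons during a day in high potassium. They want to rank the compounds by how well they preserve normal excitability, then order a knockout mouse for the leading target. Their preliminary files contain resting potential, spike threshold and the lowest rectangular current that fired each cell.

A screen can detect protection only if its readout detects the original change. The first spike to a rectangular pulse may survive a considerable loss of sodium current, apparently because it escapes inactivation. Useless inhibitors could then look fully protective.

Build the ranking on slowly rising current instead. Record in the first hour after washout, from −60 mV, and apply ramps lasting 1 s with peaks growing by 10 pA, up to 1 nA. The lowest peak that reliably fires the cell is its ramp rheobase. Follow with 1 s steps to find step rheobase, and count spikes at each whole multiple up to fourfold.

A neuron that answers steps but no ramp counts as a nonresponder, censored at 1 nA. Omitting these neurons flatters the weakest inhibitors most.

First verify that potassium alone raises ramp rheobase and lowers the responding fraction. Then favor compounds that bring both back toward control values and preserve repetitive firing. Include each inhibitor without high potassium, since it may alter excitability by itself.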